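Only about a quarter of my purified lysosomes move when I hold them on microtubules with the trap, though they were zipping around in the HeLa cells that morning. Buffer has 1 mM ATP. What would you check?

A quarter moving is respectable for purified lysosomes, so probably nothing is wrong. Some motors and adaptors come off during isolation, and even in cells many lysosomes are stationary at any moment while the fast ones catch your eye. If your movers travel a micron or more at several hundred nanometers per second, I'd start collecting data.

If you need a better yield, I'd check these in order:

- Compare early and late chambers. If activity falls, keep the prep on ice with protease inhibitors and use it within two to three hours.
- Watch for lysosomes that never bind, which suggests motor loss or too much salt. Try fewer washes, a sucrose cushion instead of hard pelleting, and less than about 50 mM added salt.
- If they bind but freeze, try fresh ATP with 2 to 4 mM magnesium and a creatine phosphate regenerating system. Your 1 mM is otherwise plenty. If they also stick beside the microtubule, block with about 1 mg/ml casein.
- Confirm that you're trapping lysosomes by loading the cells with fluorescent dextran and chasing for several hours, since contaminants lower the apparent fraction.

Adding back cytosol is a useful fallback, though it brings its own motors. Give each lysosome the same 30 to 60 second trial, and budget about 80 trials for 20 movers.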